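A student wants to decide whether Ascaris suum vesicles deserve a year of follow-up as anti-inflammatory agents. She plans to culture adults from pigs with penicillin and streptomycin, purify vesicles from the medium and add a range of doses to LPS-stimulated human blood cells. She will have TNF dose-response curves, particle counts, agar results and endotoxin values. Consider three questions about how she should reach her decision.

Most people would first check that the plates are blank and endotoxin is low, then credit any TNF change to the vesicles.

Question 1. Why does that fall short?

Both checks overlook mycoplasma, which collect in the same fractions as vesicles. Her antibiotics do not exclude them either, since they have no cell wall and frequently withstand streptomycin. The size of their effect on such assays is unsettled, but she would not know what she had given the cells.

Question 2. How should she produce the material?

She should run a mycoplasma assay, for example an enzymatic luminescence test, on every day's medium and pool only what passes both this and plating. She also needs ciprofloxacin, which blocks mycoplasma DNA replication.

The worms first receive four 15-minute and then three one-hour washes at 37 °C. Each uses fresh 0.9% saline with 10 µg/mL ciprofloxacin, 1.25 µg/mL amphotericin B, 200 U/mL penicillin and 200 µg/mL streptomycin. They then live in RPMI-1640 with half those levels, at 37 °C in 5% CO2, with daily medium changes. She stops after three days because deterioration starts on day four.

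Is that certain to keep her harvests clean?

No. It gives consistently negative harvests with this species, but the need for ciprofloxacin has been reported only in passing, and her daily test has the last word. She should withhold a positive, confirm it by PCR, try the full regimen on fresh worms and test again.

Question 3. What would justify the follow-up?

She needs a final endotoxin measurement, vesicle-only wells, vesicle-depleted fractions and processed worm-free medium. Even mycoplasma-negative preparations induce TNF at high doses, for reasons still unknown. She should commit the year only if vesicles from passing harvests reproducibly lower TNF in a way those controls do not explain.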